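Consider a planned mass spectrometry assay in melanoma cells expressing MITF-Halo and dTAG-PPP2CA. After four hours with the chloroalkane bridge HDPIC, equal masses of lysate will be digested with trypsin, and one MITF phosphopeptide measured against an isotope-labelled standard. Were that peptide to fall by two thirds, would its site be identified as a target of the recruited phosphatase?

The assay counts modified fragments without counting their parent protein. However exact, such a count drops whenever the treatment removes the parent. Any loss of MITF-Halo would therefore inflate the apparent dephosphorylation, and an untouched site could be declared a substrate.

There are grounds for suspicion. In U2OS cells, chloroalkane bridges deplete the related TFEB-Halo dose-dependently, by an undetermined route, without detectably dephosphorylating it. A non-covalent bromoTAG-dTAG bridge succeeds rapidly with the same enzyme. MITF may differ, and needs its own validation.

Add several MITF peptides that lack phosphorylation sites to measure abundance, and divide the phosphopeptide by them. Titrate HDPIC in matched active, inactive H118Q and dTAG-only lines, accepting only a ratio decrease that requires compound and catalysis. If all the peptides fall together in every line, retag MITF with bromoTAG and repeat with BDPIC.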